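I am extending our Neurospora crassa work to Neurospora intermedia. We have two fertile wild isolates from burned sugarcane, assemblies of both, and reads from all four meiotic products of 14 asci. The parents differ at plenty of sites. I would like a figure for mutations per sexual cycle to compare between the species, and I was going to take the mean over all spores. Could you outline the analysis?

Treat this as two measurements, one for each isolate. Repeat-induced point mutation (RIP) acts before nuclear fusion, and wild origin does not guarantee competence. In N. crassa, Mauriceville (FGSC2225) is largely deficient and is not rescued by a proficient mate. One such parent would roughly halve your mean and could create a false species difference. Whether your isolates behave this way is unknown, but your data can tell you.

1. Inspect rid in both assemblies.
2. Count each 2:2 mutation once per ascus and trace its parent through neighboring polymorphisms. List 3:1 events apart.
3. Separate duplicates (over 65% identity across at least 100 bp), their 400 bp flanks and everything else. Divide each count by the recovery of simulated mutations in that class.
4. Sum for each parent and divide by 14.
5. Examine each spectrum. Strand-clustered C-to-T or G-to-A changes concentrated in duplicates indicate RIP, whereas a few scattered changes suggest deficiency.

Average the isolates only if both are active. Otherwise, compare the proficient genome with proficient N. crassa genomes and describe the other separately. Add further crosses before claiming that the species differ.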